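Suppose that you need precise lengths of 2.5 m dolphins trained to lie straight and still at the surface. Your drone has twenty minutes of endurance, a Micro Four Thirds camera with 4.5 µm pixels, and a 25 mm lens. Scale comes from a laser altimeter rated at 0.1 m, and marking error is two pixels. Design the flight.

Body curvature is the usual worry, but these animals hold themselves straight. Notice instead that the answer is proportional to a measured range. When a range is uncertain by a set amount, shortening it magnifies the relative error of everything derived from it.

At a height of 16 m, two pixels amount to only 0.2% of this dolphin, while each 0.1 m of height error contributes 0.6%. Flying low therefore refines the smaller error and inflates the larger, blurring real differences between animals.

How far to climb depends on something the data sheet omits. Over water, effective height error is probably 0.3–0.4 m. The two errors balance at

H = √(length × focal length × height error / (marking error × pixel pitch)).

Working in metres, a height error of 0.35 m gives 49 m, against 26 m from the rating. Begin at 45 m, where lengths should be two to three times more precise than at 16 m and about as accurate on average. Then refine that choice with separate hovers over a float of known length at several heights.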